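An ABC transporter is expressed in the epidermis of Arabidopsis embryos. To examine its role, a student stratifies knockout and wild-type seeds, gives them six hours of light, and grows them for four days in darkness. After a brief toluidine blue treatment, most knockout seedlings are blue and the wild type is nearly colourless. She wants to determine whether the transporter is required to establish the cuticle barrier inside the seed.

Four days of rapid growth separate the seed from this measurement. A blue seedling can therefore have two histories: its barrier never formed properly, or it formed and later failed, possibly through stretching. Both predict the same seedling colour, but only the first predicts leaky embryos. It follows that embryos must be stained.

An embryo, in turn, can admit dye because it is defective, young or injured. To isolate the first cause, remove the other two.

Youth matters most. Wild-type permeability begins declining only around mid torpedo, although the cuticle appears continuous at heart stage. The comparison thus belongs late, when embryos fill the seed but remain immature and undried. Locate that age by staining wild type from a series of dated flowers, and check that the knockout is equally advanced.

To limit injury, reject embryos damaged in dissection and carry the others in baskets. Dip them for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and rinse five times in tap water.

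Provided wild type largely excludes the dye, extra staining among many knockout embryos supports the first history. Equally pale embryos favour the second.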